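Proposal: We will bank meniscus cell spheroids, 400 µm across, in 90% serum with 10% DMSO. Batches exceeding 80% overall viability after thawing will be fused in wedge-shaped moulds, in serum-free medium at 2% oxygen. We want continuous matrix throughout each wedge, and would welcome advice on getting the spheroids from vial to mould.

Review: Your acceptance score pools all the cells, although the outcome depends on a small subset. An unaffected majority can make severe change in a minority look trivial. Biochemists meet this when a kinase remodels only the few protein complexes it binds, and a measurement of all the complexes shows nothing.

Your subset is the surface, which forms every joint. A spheroid could lose its outer 10 µm and still pass, at about 86%.

In cartilage microtissues, thawing straight into serum-free medium can kill that layer, presumably through an abrupt fall in the osmotic pressure exerted by proteins, leaving persistent glycosaminoglycan-poor seams. For meniscus this is only a suspicion, so pilot direct dilution against stepwise washing and unfrozen spheroids, locating dead cells by confocal imaging and inspecting joints at day fourteen. For the stepwise arm, thaw at 37 °C and wash each 1 mL vial in 10 mL of warm, DMSO-free medium containing 90% serum. Allow five minutes each in 50% and 10% serum, then wash into serum-free medium.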